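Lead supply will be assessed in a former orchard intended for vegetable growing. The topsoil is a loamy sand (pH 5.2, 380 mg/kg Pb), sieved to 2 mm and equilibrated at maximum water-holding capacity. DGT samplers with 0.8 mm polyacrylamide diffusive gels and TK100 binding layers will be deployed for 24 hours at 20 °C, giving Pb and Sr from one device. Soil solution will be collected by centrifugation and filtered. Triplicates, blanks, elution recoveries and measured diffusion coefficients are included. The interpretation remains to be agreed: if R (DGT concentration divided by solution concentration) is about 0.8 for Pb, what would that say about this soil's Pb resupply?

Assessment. R is read as resupply on the assumption that the sampler only removes metal, leaving the adjacent soil chemically like the soil that was centrifuged. Diffusion alone would give roughly 0.1 over 24 hours, so 0.8 would ordinarily indicate a large, rapidly desorbing Pb pool. That is plausible at 380 mg/kg, provided nothing else raises the ratio.

Colloidal and organically bound Pb can pass the filter while reaching the binding layer slowly or not at all, but this lowers R and cannot explain a high value. Saturation of the resin by competing cations would also lower it. Prolonged wetness could release Pb from manganese oxides, although both measurements share that history if taken at the same time.

The binding layer itself is harder to dismiss. TK100 combines a crown ether with an acidic organophosphate extractant, which in its hydrogen form releases protons as it takes up cations. Calcium and other major ions, far more abundant than Pb, would drive that exchange. Several micromoles of acid could diffuse into the fraction of a gram of soil against the window, and a loamy sand at pH 5.2 has little buffering. A fall of half a pH unit is conceivable and could raise dissolved Pb severalfold, while the centrifuged solution remains unaffected. Blanks, elution recoveries and diffusion coefficients measured in stirred solution would not reveal this. Its actual size depends on resin loading and preconditioning, so it is a substantial risk rather than an established artefact.

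An R of about 0.8 from TK100 alone will therefore not be taken as evidence of well-sustained natural resupply, since modest resupply plus local acidification could give the same figure. Triplicate sodium-form Chelex samplers with matching diffusive gels will be deployed alongside, and the Pb interpretation will rest on them. A similar R there would support rapid resupply with good confidence, whereas a markedly lower one would suggest that TK100 had mobilised part of the Pb it measured.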